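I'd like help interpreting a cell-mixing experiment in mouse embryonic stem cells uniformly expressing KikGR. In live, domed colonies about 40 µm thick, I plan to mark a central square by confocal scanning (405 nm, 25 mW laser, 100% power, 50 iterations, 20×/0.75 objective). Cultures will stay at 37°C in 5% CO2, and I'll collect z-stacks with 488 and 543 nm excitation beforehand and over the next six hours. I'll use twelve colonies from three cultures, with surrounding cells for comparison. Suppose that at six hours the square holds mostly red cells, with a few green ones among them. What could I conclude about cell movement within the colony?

The detail to consider is colony depth, because a cell that escaped conversion would look like one that had moved in. However, 405 nm light converts KikGR above and below the focal plane, and 40 µm is only about three or four cell layers. Fifty passes at full power should convert the whole column, with somewhat blurred edges. Your first stack after conversion will show that starting boundary.

Converted cells will make new green protein, but red KikGR is stable, and six hours allows at most about one division. They will remain clearly red, so cells with green signal alone came from outside the marked region.

You can therefore conclude that there is limited local mixing: most marked cells stayed together, while a few neighbours moved in among them. Score this in individual optical sections, since projections can superimpose cells, and follow the red patch if the colony drifts. The intermediate stacks will show entry routes, although mixing alone does not distinguish active migration from displacement during division.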